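To measure hydrogen bonding between amides, chemists watch the infrared band of free N–H groups fade. But when light partly oxidises triarylamine amides, a few radicals also weaken that band, probably by associating with neutral molecules, and bonding is overestimated. Credit a total to one contributor, and it inherits everyone else's share.

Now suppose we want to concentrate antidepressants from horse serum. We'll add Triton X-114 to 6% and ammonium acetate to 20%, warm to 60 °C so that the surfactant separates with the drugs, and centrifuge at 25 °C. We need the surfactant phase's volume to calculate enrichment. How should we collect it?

You might pour off the top and measure what stays. But then you've defined the extract as a remainder, and a remainder includes whatever else failed to leave. As the fading band counts oxidation along with bonding, your volume could count salt solution along with surfactant, making enrichment look too low.

Where would that solution be? The analogy can't tell you, but in plasma, 20–30% ammonium acetate can leave the surfactant between two aqueous layers, and decanting removes only the upper one. For horse serum that's a suspicion, so spin a pilot tube and locate the viscous phase. If it lies in the middle, decant, pass a microsyringe to the bottom, and slowly withdraw the lower layer. Only then measure the extract and dilute it.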